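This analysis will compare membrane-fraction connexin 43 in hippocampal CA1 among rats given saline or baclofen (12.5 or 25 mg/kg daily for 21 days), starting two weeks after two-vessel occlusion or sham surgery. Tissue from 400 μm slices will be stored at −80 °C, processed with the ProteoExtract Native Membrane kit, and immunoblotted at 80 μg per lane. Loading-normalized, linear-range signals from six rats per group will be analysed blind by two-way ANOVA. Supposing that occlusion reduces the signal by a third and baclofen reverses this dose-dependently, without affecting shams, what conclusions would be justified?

Let's follow a connexin 43 molecule in a CA1 astrocyte. After weeks of altered perfusion and treatment, it meets abrupt ischaemia at decapitation, followed by slicing, dissection and freezing. Within minutes it can lose phosphates and shift on the gel. Could that create our result? Dephosphorylation does not remove it from the membrane, and its half-life is hours, so brief, cold handling should preserve its abundance. We would need a sizeable, group-specific loss that also tracked baclofen dose, which is unlikely with matched handling. We should simply quantify all the connexin 43 bands together.

Next our molecule meets the extraction buffers. If it sits in an intracellular vesicle, it can still enter the membrane fraction, and if it sits in a tightly packed junctional plaque, it may resist mild detergent. Redistribution could therefore contribute to a change of a third. That limits how we explain the change, but it would still be a real difference in the pool we set out to measure.

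Provided the surgery-by-treatment interaction and dose comparisons support the pattern, we can conclude that occlusion lowers extractable membrane-associated connexin 43 in CA1, and that baclofen started two weeks later restores it dose-dependently, with no detectable effect in shams. Here, restoration means reaching sham levels at the endpoint, since we did not measure the deficit before treatment. Claims about surface delivery, gap junction coupling or cognitive benefit would need their own measurements.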